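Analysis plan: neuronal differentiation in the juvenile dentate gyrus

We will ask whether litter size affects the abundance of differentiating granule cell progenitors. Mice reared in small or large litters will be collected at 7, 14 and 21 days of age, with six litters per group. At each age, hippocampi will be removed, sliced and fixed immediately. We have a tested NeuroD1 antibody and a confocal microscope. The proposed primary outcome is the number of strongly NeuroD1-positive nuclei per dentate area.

NeuroD1 will remain the primary marker. It becomes misleading when its mRNA is measured in whole slices kept in culture, where the level can hold for two weeks while granule cell production drops by about nine tenths. Our tissue develops in the animal until fixation, and we score individual cells, so its established use as a marker of differentiating progenitors applies.

We will count nuclei blind to group, at matched anatomical levels and a fixed threshold, and divide by dentate area. Groups will be compared at each age, with the litter as the experimental unit.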